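Two boxes of fly larvae that are equally warm at harvest seem to have been reared equally warm. Yet moist feeds heat themselves on different schedules, and one may have overheated days before. Growth differences are then hastily credited to nutrition alone.

Similarly, fly receptors pretreated with lotilaner show only inhibition, although this insecticide boosts their current when it first arrives with a weak dose of transmitter. For unrelated reasons, each final state conceals an earlier one.

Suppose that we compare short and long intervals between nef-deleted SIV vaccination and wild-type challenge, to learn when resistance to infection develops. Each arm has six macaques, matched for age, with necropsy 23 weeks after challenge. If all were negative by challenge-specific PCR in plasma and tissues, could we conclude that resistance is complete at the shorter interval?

Matching endpoints need not mean matching histories. The arms resemble the two boxes, and a passing infection resembles the heat or the initial current. One arm might exclude the virus while the other admits and suppresses it, so we could date resistance too early.

Temperature can be logged daily, but necropsy happens once, and the history must come from the protein that the vaccine lacks. Test lymph node T cells with challenge-specific Nef peptides, and stain spleen for wild-type Nef, using vaccine-only controls. For each arm, count trace-only animals as probable controlled infections, separately from overt infections and complete negatives. Describe the last as showing no evidence of infection.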